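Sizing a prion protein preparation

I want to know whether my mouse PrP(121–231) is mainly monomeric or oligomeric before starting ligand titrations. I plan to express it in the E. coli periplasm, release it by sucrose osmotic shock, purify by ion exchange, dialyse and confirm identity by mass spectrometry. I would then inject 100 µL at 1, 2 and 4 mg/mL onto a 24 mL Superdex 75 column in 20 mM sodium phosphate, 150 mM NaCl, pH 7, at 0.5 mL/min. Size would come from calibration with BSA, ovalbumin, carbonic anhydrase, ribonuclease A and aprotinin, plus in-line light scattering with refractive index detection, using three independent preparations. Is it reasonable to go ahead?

Column calibration assumes that our protein is compact like the standards and does not stick to the resin. Full-length PrP would strain both assumptions, because its long, basic, disordered N-terminus enlarges its apparent size and promotes surface binding. Residues 121–231 omit that region and form a largely globular domain of roughly 13 kDa, close to ribonuclease A and well within the range of Superdex 75. The 150 mM salt should suppress ionic interactions, and light scattering gives us a mass even if elution is somewhat delayed.

Next we should ask whether the preparation could create oligomers. This domain needs its single disulfide, and refolding from inclusion bodies can produce incorrectly linked species. Periplasmic expression lets the bond form in an oxidizing compartment, while osmotic shock recovers soluble protein without denaturant. Proteolytic trimming is possible there, but mass spectrometry should reveal it.

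A small protein also scatters weakly, so we need enough material. We are loading 100 to 400 µg, which in a peak of roughly 1 mL gives roughly 0.1 to 0.4 mg/mL. That should distinguish 13 from 26 kDa on a well-behaved instrument, particularly at the highest load. Trace aggregates may dominate the scattering signal, but the refractive index trace tells us how little mass they represent and whether much protein was lost on the column.

That dilution could separate weak, rapidly exchanging dimers. The fourfold loading series is a sensible check, since appreciable association should shift the mass or elution position. Our answer will apply to this buffer and concentration range, which is a normal boundary for such a measurement.

I would go ahead as planned. I am fairly confident that the risk of misclassifying this preparation as mainly monomeric or oligomeric is low.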